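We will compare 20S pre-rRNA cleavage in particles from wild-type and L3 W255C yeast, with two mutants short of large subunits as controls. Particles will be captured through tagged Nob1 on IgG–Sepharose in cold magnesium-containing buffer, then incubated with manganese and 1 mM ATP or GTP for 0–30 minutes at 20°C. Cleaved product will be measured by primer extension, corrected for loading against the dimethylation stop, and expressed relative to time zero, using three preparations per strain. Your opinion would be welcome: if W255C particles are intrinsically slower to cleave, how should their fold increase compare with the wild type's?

The straightforward expectation is a smaller fold increase for W255C. Slower particles will make less product per precursor in a given time, so their curve should rise less steeply from its starting value of one. The difference should be clearest at early times, before the wild type begins to level off.

Dividing by time zero could mislead if the strains had undergone very different amounts of cleavage during purification. A preparation that started with more product and less remaining precursor would show a smaller fold increase even with normal activity. For that to matter, Nob1 would have to cut appreciably on the way to the assay. Here the particles are kept cold in magnesium, whereas efficient cleavage in vitro depends on added manganese and warming, and is stimulated by nucleotide. Little should be cut beforehand, and all strains receive the same handling. Any slight cleavage should also be lower in an intrinsically slow mutant, which would tend to understate its defect. The loading-corrected time-zero lanes already show the baselines directly.

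The straightforward expectation therefore holds. Across the three preparations, W255C should give a lower fold increase than the wild type under whichever nucleotide conditions its cleavage is impaired. If the two control mutants resemble the wild type, the defect can be attributed to the L3 change rather than to a general shortage of large subunits.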